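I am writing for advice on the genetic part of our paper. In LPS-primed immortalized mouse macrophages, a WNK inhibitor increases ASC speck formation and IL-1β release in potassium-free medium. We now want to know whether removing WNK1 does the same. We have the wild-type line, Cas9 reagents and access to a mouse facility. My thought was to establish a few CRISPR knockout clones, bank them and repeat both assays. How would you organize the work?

Use inducible Cre to delete Wnk1 from cells you have already expanded, and assay them without cloning.

Your readouts require an intact inflammasome, which appears to be what prevents stable nulls from growing out. WNK1 helps replenish chloride and potassium, and its absence makes NLRP3 easier to trigger. Over weeks of cloning, the cells you want would probably be lost to pyroptosis. A parent without NLRP3, ASC or caspase-1 allows cloning but breaks the pathway you are studying. Surviving heterozygotes would not serve either, since one allele still holds NLRP3 in check.

1. Obtain marrow from homozygous floxed Wnk1 mice carrying CreERT2, and immortalize the macrophages. Prepare control cells too, ideally carrying CreERT2 with unfloxed Wnk1.
2. Grow and bank everything you need while the gene is still intact.
3. Titrate 4-hydroxytamoxifen in a 48-hour treatment, choosing the dose by loss of WNK1 on an immunoblot. This big protein needs a gradient gel and a cold overnight transfer.
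4. For each experiment, treat a fresh batch for 48 hours, and give the controls identical treatment.
5. Promptly prime with LPS, switch to potassium-free medium, and measure specks and IL-1β. Expect a stronger response after deletion.
6. Measure LDH release or propidium iodide uptake alongside, including in unstimulated wells, and blot a sample of each batch to verify depletion.

Do not keep passaging the deleted cultures, as cells that escaped recombination may take over. If primary cells are easier to obtain, macrophages from homozygous floxed LysM-Cre mice are another good option.

The evidence for the cloning barrier is limited, and the deaths have been inferred rather than watched. Primary nulls are viable, so the difficulty may belong to immortalized cells or long culture. You can check in your own line by blotting a spare deleted culture over successive passages to see whether WNK1 returns.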